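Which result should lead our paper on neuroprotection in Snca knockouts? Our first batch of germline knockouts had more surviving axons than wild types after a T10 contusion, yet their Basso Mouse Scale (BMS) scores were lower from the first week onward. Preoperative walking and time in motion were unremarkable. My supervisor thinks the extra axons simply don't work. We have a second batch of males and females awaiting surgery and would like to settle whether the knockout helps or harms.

Score both genotypes in your second batch before and 15 minutes after SKF-81297, given at 1 mg/kg intraperitoneally on days 7 and 14. Keep the same blinded raters, calculate each animal's gain, and note whether it attains plantar stepping at BMS 4 or above.

Adding a D1/D5 agonist may sound like contaminating your behavioural data, but repeating untreated scores cannot separate useless circuits from understimulated ones. These knockouts can show a deficit of around two points alongside better sparing, probably because stepping needs more dopamine support after injury. Direct receptor activation gets around release. Plot recovery from drug-free observations only.

Look for a gain that wears off, occurs only in knockouts, and comes without increased movement time in 10-minute sessions with and without drug. That would argue that the circuits remain usable. It would not establish low dopamine or superior recovery.

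The evidence base is small, so randomize vehicle groups and test genotype by treatment. Pilot 0.1 to 2 mg/kg if your injury differs from a 75 kdyn contusion. Rest the paper's protection claim on histology, analysed by sex, and report locomotion separately.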